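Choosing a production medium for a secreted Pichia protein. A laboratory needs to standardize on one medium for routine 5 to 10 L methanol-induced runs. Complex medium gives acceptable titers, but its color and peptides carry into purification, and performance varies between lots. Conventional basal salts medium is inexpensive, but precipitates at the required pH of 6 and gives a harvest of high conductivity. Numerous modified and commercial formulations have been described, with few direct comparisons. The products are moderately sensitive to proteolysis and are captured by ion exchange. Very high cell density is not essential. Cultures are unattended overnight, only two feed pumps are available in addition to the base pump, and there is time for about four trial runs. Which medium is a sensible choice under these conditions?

I would standardize on a reduced-salt defined medium, starting with basal salts at one-quarter strength plus ammonium chloride. It avoids the color and lot variation of complex medium, reduces precipitation and conductivity, and supports moderate cell densities.

A reasonable starting recipe per litre is 6.7 mL of 85% phosphoric acid, 0.23 g calcium sulfate, 4.55 g potassium sulfate, 3.7 g magnesium sulfate heptahydrate, 1.0 g potassium hydroxide, 5 g ammonium chloride and 40 g glycerol. After autoclaving, adjust to pH 5 with ammonium hydroxide and add 2 to 4 mL of filter-sterilized PTM1 trace salts. Raise the pH to 6 before induction. A slight haze is harmless.

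Include the ammonium chloride from the start. With less phosphoric acid to neutralize, much less ammonia goes in, and pH control may not maintain that small reserve. Proteolysis can then begin abruptly, possibly from nitrogen starvation, and destroy the product between daily samples.

Use one pump for 50% glycerol and the other for methanol, each with 12 mL/L PTM1, while ammonia supplies base and further nitrogen. Induce at about 150 g/L wet cell weight and 25 °C, keeping DO above 20 to 30%. For Mut+ strains, ramp methanol from about 2 to 6 mL/L/h, starting in the morning so that the feed is safely limiting overnight.

I would use the four runs as follows:

- Run the baseline with your most sensitive product, measuring intact titer, ammonium, biomass and conductivity every few hours during the day. Supplement early if ammonium is running down.
- Try half-strength salts, which are preferable if growth or production stalls early.
- Take the better medium and induce at 20 to 22 °C. Add 5 to 10 g/L casamino acids only if clipping has been substantial, since they bring back some purification burden.
- Repeat the best condition at full working volume, ideally with a second product.

Choose on intact protein recovered after capture. Even reduced-salt harvests usually need dilution or diafiltration to about 5 to 8 mS/cm for ion exchange. The ammonium chloride adds roughly 12 mS/cm initially, but reduce it only if a trial with less gives intact product.

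If precipitation remains troublesome, separately filter-sterilized sodium hexametaphosphate is a useful replacement phosphate source. FM22 is better suited to higher densities but remains fairly salty, and a commercial defined medium makes sense when preparation time matters more than cost.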